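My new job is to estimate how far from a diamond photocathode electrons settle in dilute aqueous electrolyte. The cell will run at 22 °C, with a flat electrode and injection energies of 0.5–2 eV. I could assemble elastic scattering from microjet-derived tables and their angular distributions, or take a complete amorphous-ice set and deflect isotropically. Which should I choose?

The complete set is tidy, but it means exporting values from the phase in which they were obtained. Internal consistency says little about whether they survive that move, and a bias in each step of a random walk changes the spread of the whole walk.

Here the steps are set largely by elastic scattering. Ice values can make it too weak for liquid water, though the reason isn't known. I would then place electrons too deep and underestimate their return to the diamond. Findings vary among groups, and my electrolyte isn't pure water, so this needs testing.

I'll take the liquid mean free paths with their own angular distributions, since scaling up the ice values can't correct the whole energy range. Below the tables, I'll let the elastic cross section keep rising toward zero energy and the vibrational ones peak near 1 eV, then vary both extrapolations. My first check will be photoinjection distances below 2.5 eV. Because a wrong model can pass one test, I'll also run 8–14 eV electrons in pure water against the radiolysis root-mean-square separation of 7–8 nm.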